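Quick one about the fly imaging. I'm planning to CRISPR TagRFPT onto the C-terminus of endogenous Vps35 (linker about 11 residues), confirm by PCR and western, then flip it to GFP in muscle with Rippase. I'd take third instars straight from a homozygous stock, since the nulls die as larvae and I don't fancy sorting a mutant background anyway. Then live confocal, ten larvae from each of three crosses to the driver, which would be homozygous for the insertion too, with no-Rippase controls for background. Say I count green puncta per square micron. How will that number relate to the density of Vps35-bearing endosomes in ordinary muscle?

The first thing I'd weigh is whether tagged Vps35 behaves normally, since it is the animal's only source. Reaching third instar would be weak evidence by itself, because maternal product can carry mutants a long way. But a self-maintaining homozygous stock has tagged mothers too, and must produce fertile adults, so there is no wild-type supply to run out. That argues well for function. Swapping to GFP on the same linker is unlikely to undo it, although subtle changes in endosome size remain possible.

Next comes the race between flipping and imaging. Muscle fibres have many nuclei, each with two alleles to convert, and existing red protein persists. With a driver active from embryonic or early larval stages, though, you have roughly four days and a volume increase of tens of times, which dilutes old protein to a few percent even without degradation. Incomplete conversion mostly costs brightness, because neighbouring nuclei share cytoplasm and each endosome recruits many Vps35 molecules. If one carries roughly 50, even half conversion leaves about 25 green copies and virtually no chance of having none. GFP maturation takes tens of minutes to an hour or so, which is also short enough. A quick look for red-only puncta would reveal a late or weak driver.

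Finally, the confocal resolves roughly 0.25 µm laterally and 0.8 µm axially. Endosomes a micron or more apart will count separately, while crowded perinuclear ones may merge and the faintest will vanish into the cytosolic signal. That should mainly trim the count in crowded regions and at the dim end.

So your green count should be a reasonable estimate of the density of resolvable Vps35-bearing endosomes in ordinary muscle, somewhat below the absolute number. Keep the muscle, depth and optical thickness consistent, since puncta per square micron describes the slab you imaged. Taking larvae from homozygous parents as planned is fine.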